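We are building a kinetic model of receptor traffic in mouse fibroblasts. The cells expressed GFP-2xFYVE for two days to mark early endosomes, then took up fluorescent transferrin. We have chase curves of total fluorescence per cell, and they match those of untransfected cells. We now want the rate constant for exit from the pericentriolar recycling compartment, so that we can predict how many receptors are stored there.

Start with what produces the signal. Intracellular transferrin is T = E + R, where E occupies early endosomes and R the recycling compartment. Transfer between them cancels, leaving dT/dt = −aE − bR, where a and b are their rate constants for release.

You want b. However, 2xFYVE sequesters the PI3P needed to supply that compartment, so it can disperse Rab11a much as a Vps34 inhibitor does. As R approaches zero, dT/dt approaches −aT. Direct exit can apparently sustain normal release, so a convincing fit may contain no information about b.

You must therefore establish R by imaging:

1. Load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and collect confocal stacks.
2. Calculate background-corrected juxtanuclear Rab11a divided by total Rab11a, normally about half.
3. Calculate transferrin intensity in Rab11a-positive voxels divided by total transferrin intensity, normally about 0.4.
4. Compare both with untransfected, GFP-only and non-binding double C215S controls across probe intensities, since dim cells can also be affected.

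If no expression level matches the controls, estimate b from probe-free cells.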